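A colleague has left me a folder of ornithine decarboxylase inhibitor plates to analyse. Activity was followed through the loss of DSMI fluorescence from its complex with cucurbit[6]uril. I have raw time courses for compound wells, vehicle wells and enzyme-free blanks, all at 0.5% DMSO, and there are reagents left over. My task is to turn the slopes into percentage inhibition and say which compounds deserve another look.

I could divide each slope by the vehicle slope, but I might be dividing mostly noise. DMSO itself pushes DSMI out of cucurbit[6]uril, with half the signal gone near 0.056%. These plates probably lost about nine tenths, and without solvent-free wells nobody would have seen it. Normalising cannot undo that.

I will measure reporter across a range of DMSO levels, including zero, before and after saturating putrescine, with dye-only wells alongside. The suggested maximum of 0.005% has little evidence behind it, so my own curve will set the cutoff.

If the response has collapsed, the plates need repeating. Wherever solubility allows, I will use stocks in water. Otherwise, the enzyme reaction gets its own tube, and timed samples go into reporter at a dilution of at least 100-fold for immediate reading. Matched putrescine standards must show that I can still see the product.

I will report inhibition only once vehicle blanks behave like solvent-free blanks and each compound proves harmless to the reporter without enzyme.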